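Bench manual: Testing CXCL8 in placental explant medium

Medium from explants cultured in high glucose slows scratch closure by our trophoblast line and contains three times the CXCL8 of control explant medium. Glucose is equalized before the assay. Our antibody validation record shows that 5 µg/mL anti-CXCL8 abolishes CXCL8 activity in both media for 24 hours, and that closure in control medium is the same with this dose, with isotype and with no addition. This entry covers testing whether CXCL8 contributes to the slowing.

The usual first choice is a single saturating dose of antibody, and it is appropriate here. It misleads when normal levels of a chemokine support migration while an excess impairs it, since full blockade then leaves cells slow for lack of signal. Our record shows that full blockade leaves control closure unchanged, so there is no need to search for a partial dose.

1. Thaw at least three independent pairs of media and measure CXCL8. This confirms that each batch falls within the range the antibody was shown to block.
2. Prepare each medium with 5 µg/mL anti-CXCL8 and, separately, with 5 µg/mL isotype. The isotype accounts for effects of adding IgG.
3. Incubate the mixtures for one hour at 37 °C so that the antibody binds before the cells meet the chemokine.
4. Scratch confluent monolayers, rinse away loose cells and add the mixtures to replicate wells. Include a serum positive control so that you can recognize a plate of poorly motile cells.
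5. Image the same fields at 0 and 18 hours, and calculate percentage closure with the labels hidden. Fixed fields and blinded scoring reduce noise and bias.
6. Calculate rescue as (high-glucose medium with antibody − high-glucose medium with isotype)/(control with isotype − high-glucose medium with isotype). Report one value per pair, because wells sharing a batch are not independent.
7. Interpret the values directly. A value near 1 suggests that CXCL8 accounts for most of the slowing, and an intermediate value suggests a partial contribution. A value near 0 is a reason to examine other mediators.

Repeat the control-medium check before using another cell line or readout, because its dependence on baseline CXCL8 may differ.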